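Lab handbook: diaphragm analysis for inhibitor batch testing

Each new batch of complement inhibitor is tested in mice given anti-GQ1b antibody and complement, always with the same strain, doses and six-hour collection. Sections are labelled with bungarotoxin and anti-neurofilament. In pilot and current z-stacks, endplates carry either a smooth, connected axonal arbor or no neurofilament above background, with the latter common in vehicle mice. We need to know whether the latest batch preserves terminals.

Use the standard neurofilament signal measurement. It overstates preservation when injured terminals leave stained fragments behind, as can happen after anti-GM1. In these stacks, injury clears the stain and the remaining arbors are continuous, so signal reflects preservation and shape scoring is unnecessary.

1. Stain groups together and use identical, unsaturated imaging settings, so that intensities are comparable.
2. Code the files and outline at least 100 endplates per mouse from bungarotoxin alone, so that empty endplates are sampled fairly.
3. Measure mean neurofilament intensity within each outline and subtract local background, because background varies between sections.
4. Average the values for each mouse, because the animal is the replicate.
5. Compare inhibitor with vehicle, using uninjured mice to show what full preservation looks like. Higher signal with inhibitor indicates protection.
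6. Check antibody deposition, complement staining and breathing, to confirm that the groups received a similar challenge and that the readouts agree.

Run a fresh pilot if the antibody, strain, dose or collection time changes, because neurofilament may then be cleared less completely.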